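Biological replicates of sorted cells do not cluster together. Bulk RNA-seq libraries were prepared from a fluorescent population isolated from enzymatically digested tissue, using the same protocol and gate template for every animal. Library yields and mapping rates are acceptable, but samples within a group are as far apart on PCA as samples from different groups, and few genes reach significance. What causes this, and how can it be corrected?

The likeliest cause is variation introduced during dissociation and sorting, which an identical protocol does not prevent. Colour the PCA by prep day, operator, sex and cell count, then inspect the genes driving the first few components to distinguish these possibilities.

1. Dissociation stress shows up as Fos, Jun, Egr1 and heat shock genes. Standardise enzyme lot and time to lysis, shorten digestion, and try actinomycin D (5 µg/ml) or a cold-active protease.

2. Variable purity shows up as markers of neighbouring cell types. Use viability and singlet gates, check the template against a negative control each session, and reanalyse some sorted cells.

3. Batch effects make samples cluster by date or operator. Balance groups within batches and include batch in the model, which only works if it is not confounded with group.

4. Low input gives fewer detected genes and high duplication, even when amplification produces good yields. Sort equal numbers, ideally several thousand, directly into lysis buffer and minimise PCR cycles.

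5. Animal variation appears as sex, circadian or subtype genes. Match animals, collection times and dissection boundaries, and check for swaps using sex and genotype markers.

For the existing data, try RUVSeq or sva, excluding samples only on independent QC grounds. Before repeating, process two halves of one tissue separately. Disagreement points to the prep, whereas agreement across halves and days suggests a small effect needing more animals.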